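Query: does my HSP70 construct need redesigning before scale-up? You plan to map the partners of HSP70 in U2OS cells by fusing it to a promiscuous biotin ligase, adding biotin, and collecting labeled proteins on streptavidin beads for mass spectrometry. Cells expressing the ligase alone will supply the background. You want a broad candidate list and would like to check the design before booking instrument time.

Check how the fusion captures partners. Redesign is needed for HSC70 traps that conjugate through fused wild-type ubiquitin: in U2OS cells these return almost no significant hits, while K48R versions return hundreds or more. Your construct labels neighbors with biotin and contains no ubiquitin to mutate. Proximity biotinylation recovers hundreds of partners for HSP70 in these cells, so the standard design suits your purpose. Confirm expression and biotin labeling by blot, process replicates in parallel, and score enrichment over the ligase-only control. Proceed with the fusion as planned.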